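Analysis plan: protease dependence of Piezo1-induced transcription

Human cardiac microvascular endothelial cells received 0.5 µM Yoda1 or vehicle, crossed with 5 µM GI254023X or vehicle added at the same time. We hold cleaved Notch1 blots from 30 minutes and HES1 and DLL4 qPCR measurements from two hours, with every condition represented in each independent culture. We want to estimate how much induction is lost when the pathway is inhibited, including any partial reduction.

Partial reductions are ambiguous with DAPT, which at 10 µM can lower Yoda1-evoked calcium entry by around 30%. Our inhibitor is GI254023X, which does not detectably alter that entry in these cells at this dose, so we will use the standard comparison.

We will confirm suppressed cleavage, normalise to the shared vehicle control and define induction as stimulated minus matching unstimulated expression. We will report 1 − (inhibited induction / uninhibited induction), with confidence intervals across cultures. A reproducible loss will support ADAM10 involvement, without singling out Notch1 among its substrates.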